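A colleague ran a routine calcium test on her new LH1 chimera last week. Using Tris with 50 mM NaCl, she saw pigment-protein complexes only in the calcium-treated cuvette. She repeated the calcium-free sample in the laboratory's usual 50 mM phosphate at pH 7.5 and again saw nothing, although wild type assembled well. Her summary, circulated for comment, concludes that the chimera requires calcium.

The conclusion is premature, because both buffers could conceal weak assembly. An unstable chimera may show none without calcium at roughly 0.06 M ionic strength, and moving to phosphate doubled that. Wild type tolerates phosphate, so it clears neither buffer.

She should retest near 0.02 M in salt-free Tris (435 mg base and 221 mg hydrochloride per 100 mL), with and without 5 mM CaCl₂, plus a calcium-free 15 mM NaCl control. Weaker assembly without calcium would mean that calcium only enhances it. Since the threshold is poorly established, she should then raise salt gradually.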